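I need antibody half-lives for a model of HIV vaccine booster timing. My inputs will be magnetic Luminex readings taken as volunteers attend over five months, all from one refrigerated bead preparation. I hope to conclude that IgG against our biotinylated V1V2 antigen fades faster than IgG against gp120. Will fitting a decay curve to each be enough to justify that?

My slopes could include changes in the beads. Weeks of refrigeration can move signals either way, especially for biotinylated antigens, so unequal half-lives could be artificial.

I'll first try freezing single-use portions at −80°C immediately after coupling, in PBS with BSA, Tween-20 and azide. The beads tolerate a day's freezing and one thaw, but lasting protection needs checking. Using freshly thawed control serum, I'll compare frozen with refrigerated portions at 24 hours and five weeks, when newly coupled beads will show whether either has wandered. Only readings from beads that stay steady will enter my model.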